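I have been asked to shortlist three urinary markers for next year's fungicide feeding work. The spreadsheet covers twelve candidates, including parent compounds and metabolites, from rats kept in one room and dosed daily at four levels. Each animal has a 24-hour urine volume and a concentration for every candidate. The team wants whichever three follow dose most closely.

I am tempted to rank on concentration times volume, but that could weaken most candidates and distort my shortlist. Whole-day samples from uniformly kept rats probably leave little dilution to remove, while volume adds collection error. Limited evidence suggests that even polar metabolites gain just a few hundredths of R², or decline. Their scatter may instead reflect absorption, metabolism or assay recovery. I will fit both versions in the same rats, bootstrap the R² difference within dose groups, and rank on concentration wherever amount fails to win convincingly.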